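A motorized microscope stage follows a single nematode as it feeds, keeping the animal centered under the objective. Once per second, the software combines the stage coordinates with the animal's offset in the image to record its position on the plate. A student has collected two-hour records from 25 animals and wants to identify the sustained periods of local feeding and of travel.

**1. Why might a Gaussian hidden Markov model of log speed produce implausibly short bouts?**

A stage jolt or body twitch remains extreme after transformation. Gaussian likelihood ratios grow without bound, so that one reading can force a switch. The severity on this instrument is unknown, so compare the labels with video.

**2. What should be fitted?**

Use Student's t emissions, proportional to |S|^(−1/2)(1+q/5)^(−(5+d)/2) for d features. Here S is 0.6 times the covariance, and q is the squared Mahalanobis distance under S. Iterate forward-backward and weighted moment updates with covariance shared and switching fixed at Δt/τ, trying τ = 86,400 s. Release both constraints for one final pass. Vary and report τ, and confirm that time-shuffled data barely switch.

**3. Which features belong in it?**

Replace turning angle, which is unreliable at low speed, with a Bernoulli reversal flag for v₁·v₂ < 0. Keep speed and acceleration, whose correlation marks dwelling. Acceleration is |v₂−v₁|/Δt, or |v₂+v₁|/Δt at reversals. Transform both by asinh(value/noise), measuring noise on an immobilized animal.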